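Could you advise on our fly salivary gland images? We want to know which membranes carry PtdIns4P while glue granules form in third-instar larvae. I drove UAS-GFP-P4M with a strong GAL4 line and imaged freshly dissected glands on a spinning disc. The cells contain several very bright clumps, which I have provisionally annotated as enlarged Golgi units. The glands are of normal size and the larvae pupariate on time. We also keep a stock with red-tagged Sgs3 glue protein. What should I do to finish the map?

First find out whether those clumps exist without P4M. This domain binds very tightly, and at high levels in Toxoplasma it causes small vesicles of granule cargo to accumulate in a mass easily confused with the Golgi. Growth carries on regardless, so timely pupariation is little comfort. That finding does not establish the same effect in flies, but your Sgs3 stock lets you check.

1. Image Sgs3 in stage-matched glands with the driver alone, with P4M and with non-binding P4M K568A. This comparison matters most. Judge granule size and clustering in red only, because the mutant should lose its green clumps whether they are native or induced.
2. Add a trans-Golgi marker. Clumps that contain Sgs3, largely miss that marker and have no cargo counterpart in driver-only glands are probably made by the probe.
3. Repeat with a weaker driver or a lower-affinity sensor such as GOLPH3. Sort cells by total green fluorescence and retain the range where Sgs3 resembles the driver-only control.

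Build your map from those cells, and describe any induced clumps separately.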